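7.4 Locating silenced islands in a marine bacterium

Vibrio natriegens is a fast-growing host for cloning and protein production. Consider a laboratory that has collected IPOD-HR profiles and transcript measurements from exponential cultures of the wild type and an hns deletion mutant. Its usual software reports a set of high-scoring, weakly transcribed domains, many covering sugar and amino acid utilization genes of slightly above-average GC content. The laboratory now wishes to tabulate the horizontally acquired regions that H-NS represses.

The GC-rich, metabolic character of these domains is the warning, because H-NS prefers AT-rich DNA. Positive domains in V. cholerae look much the same, whereas its AT-rich acquired regions overlapping H-NS binding often show sustained negative scores. Bound DNA can evidently be depleted from the interphase, although the mechanism is unproven. No enrichment threshold, however generous, finds such regions.

The analyst should retain the existing calls and generate a second class by reversing the sign of every score, recalculating the percentile cutoffs and rerunning the software. Each new domain must show depletion in the IPOD-versus-input track before polymerase subtraction, because subtraction can depress highly transcribed genes artificially. Low expression, reproducibility and adequate uniquely mapped input are also required. Both classes are then compared with the remaining genome for AT content and mobile elements by shuffling intervals of the same lengths.

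The negative class is the leading candidate, and the mutant provides its test. Within each wild-type boundary, look for increased polymerase occupancy and transcripts. Only some domains may respond, and losing H-NS should raise their scores if it caused the depletion.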